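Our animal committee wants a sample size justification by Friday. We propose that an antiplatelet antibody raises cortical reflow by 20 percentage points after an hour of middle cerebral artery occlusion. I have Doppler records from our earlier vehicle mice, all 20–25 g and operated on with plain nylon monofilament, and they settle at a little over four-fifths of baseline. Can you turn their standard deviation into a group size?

Those records cannot support this calculation, because your proposed gain would put treated mice above baseline. Plain nylon obstructs mostly mechanically, and adding animals will not create a thrombotic deficit for the antibody to relieve.

Request a pilot with collagen-coated filaments first. Blunt, mark and disinfect the nylon, then dip it repeatedly in a 1 mg/ml fibrillar collagen suspension and let it air-dry. Adjust the dipping until twenty filaments gain about 100 µg on a microbalance, or 5 µg each. Keep them dry and avoid heparin.

Compare these with plain filaments of equal diameter under vehicle treatment. Require flow below 20% of baseline, withdraw at 60 minutes, and record for another hour. Coating may leave only about a third of normal flow, although that expectation is tentative and your antibody's effect remains unknown. Never discard a mouse just for poor reflow.

If the deficit persists, use the coated group's standard deviation, s. For 80% power at two-sided 5% significance, you need approximately 16 × (s/20)² mice per group, increased for small samples and losses.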